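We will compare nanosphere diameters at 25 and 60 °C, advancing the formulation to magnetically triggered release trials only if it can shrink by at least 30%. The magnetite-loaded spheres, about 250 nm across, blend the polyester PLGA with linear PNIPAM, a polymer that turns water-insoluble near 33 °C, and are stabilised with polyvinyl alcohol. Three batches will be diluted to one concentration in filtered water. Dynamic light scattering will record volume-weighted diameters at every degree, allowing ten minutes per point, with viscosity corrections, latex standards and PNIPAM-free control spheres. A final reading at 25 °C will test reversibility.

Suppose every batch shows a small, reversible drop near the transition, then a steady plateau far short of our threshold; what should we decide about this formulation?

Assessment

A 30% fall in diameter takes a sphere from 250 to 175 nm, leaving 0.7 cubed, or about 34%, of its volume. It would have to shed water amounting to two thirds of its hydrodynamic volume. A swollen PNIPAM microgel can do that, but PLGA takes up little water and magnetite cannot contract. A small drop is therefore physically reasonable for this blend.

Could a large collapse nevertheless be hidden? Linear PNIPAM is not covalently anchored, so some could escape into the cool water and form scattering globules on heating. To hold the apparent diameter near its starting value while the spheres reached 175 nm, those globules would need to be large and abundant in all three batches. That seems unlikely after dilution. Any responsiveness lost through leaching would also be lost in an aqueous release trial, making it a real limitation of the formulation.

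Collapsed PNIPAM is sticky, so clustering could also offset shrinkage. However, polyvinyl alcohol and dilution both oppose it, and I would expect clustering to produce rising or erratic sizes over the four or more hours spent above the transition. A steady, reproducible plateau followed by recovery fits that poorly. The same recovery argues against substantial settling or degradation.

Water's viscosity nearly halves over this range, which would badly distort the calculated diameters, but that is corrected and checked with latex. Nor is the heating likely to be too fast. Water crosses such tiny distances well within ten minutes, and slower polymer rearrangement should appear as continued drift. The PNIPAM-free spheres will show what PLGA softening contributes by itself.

But could the heating be too slow to represent the intended use? A degree every ten minutes is far gentler than a useful magnetic trigger, and linear chains have no network fixing their final size. I can raise that doubt from the plan, but its resolution is purely empirical. Particles of this kind tend to become smaller the faster they pass through the transition, reaching around half their cold diameter after a jump while barely changing on a slow ramp. The hot size can then hold steady in water, so a lack of drift does not establish equilibrium. Reversible break-up may be responsible, though support for that is slight, and some blends respond poorly at any rate.

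My decision would be to keep the formulation under consideration until it has had a fast test. Heat each batch from 25 to 60 °C without stops, at 10 °C per minute or more, and judge the threshold there. Report the actual rate and check that cooling restores the size. I think it has a real chance of passing.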